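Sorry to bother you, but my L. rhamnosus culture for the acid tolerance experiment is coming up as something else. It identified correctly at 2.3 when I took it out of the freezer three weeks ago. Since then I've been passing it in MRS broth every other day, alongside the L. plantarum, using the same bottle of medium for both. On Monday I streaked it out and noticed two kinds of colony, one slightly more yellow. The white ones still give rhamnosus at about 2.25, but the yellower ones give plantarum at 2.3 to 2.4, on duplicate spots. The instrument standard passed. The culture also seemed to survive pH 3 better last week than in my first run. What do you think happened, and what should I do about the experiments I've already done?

Your culture has almost certainly picked up the L. plantarum, probably through the shared bottle or a pipetting slip. Two colony types with strong, repeatable scores mean a real mixture, and ten or so passages is plenty for a small carryover to build up. Plantarum is often quite acid tolerant, so it could explain the better survival, although adaptation during passaging could also contribute.

Restart both strains from the freezer with fresh medium. Streak the rhamnosus stock and identify about ten colonies, including any yellowish ones, since your original identification wouldn't have excluded a mixed stock. If it is mixed, purify through two single-colony streaks and refreeze, or get a fresh vial. Incubate some of the old broth uninoculated for two to three days too. Growth of plantarum implicates the bottle, though no growth doesn't rule out a handling slip.

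Treat every run since the thaw as unverified. Exclude last week's and repeat it, keeping the data with a note. The first run may be fine, but keep it only if clean repeats agree. If you have old plates or frozen samples, identifying colonies from them, especially the pH 3 survivors, could date the contamination.

From now on, give each strain its own medium aliquots, start each experiment from frozen stock with the same one or two passages, and streak a purity plate from every inoculum.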